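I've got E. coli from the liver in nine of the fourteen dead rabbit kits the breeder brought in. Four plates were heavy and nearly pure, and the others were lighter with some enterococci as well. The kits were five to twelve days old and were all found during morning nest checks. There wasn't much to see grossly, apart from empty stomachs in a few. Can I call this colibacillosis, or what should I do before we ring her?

Not yet. Colibacillosis is plausible in the four with heavy, nearly pure growth, but kits can lie dead for hours in a warm nest, and gut bacteria soon reach the liver. The five lighter, mixed cultures look like postmortem invasion. Empty stomachs also suggest starvation or chilling from poor mothering, mastitis or lack of milk.

I'd do the following:

- Run histology on liver, lung and intestine from the freshest kits, especially those four. Inflammation around bacteria, or rods attached to enterocytes, supports disease.
- Culture any retained heart blood, spleen or brain. The same organism, pure at several sites, strengthens the case.
- Save the four isolates for susceptibility testing and eae PCR, with serotyping if available. Enteropathogenic strains usually cause yellow diarrhoea at this age, though a negative eae result doesn't exclude septicaemia.
- Get two or three sick, untreated kits, euthanised and sampled immediately. This is the best test, particularly if the others are autolysed.

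Ring her now, and say that E. coli was isolated but its significance is unconfirmed. Ask about diarrhoea, nest temperature, and whether losses cluster in particular litters or first-time does. Have her check the does' mammary glands and the kits' bellies each morning, replace soiled bedding, and refrigerate any dead kits promptly. I wouldn't recommend blanket antibiotics on these results.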